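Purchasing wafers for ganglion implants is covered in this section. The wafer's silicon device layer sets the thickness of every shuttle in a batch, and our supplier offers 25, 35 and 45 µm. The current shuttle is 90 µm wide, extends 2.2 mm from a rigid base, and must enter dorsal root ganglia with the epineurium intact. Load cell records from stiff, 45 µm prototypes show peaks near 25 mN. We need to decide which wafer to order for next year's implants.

Each recorded peak arises as the prototype indents the sheath until it tears and the force falls. The wafer must yield shuttles that reach this load without buckling.

1. Adopt the fixed-free effective length factor, K = 2. Ganglia are curved and can roll, so even pointed tips cannot be relied on to stay in place.

2. Calculate each option's capacity as P = π²Ewt³/[12(KL)²], with E = 169 GPa, width w, thickness t and free length L. The three layers carry about 10, 28 and 59 mN.

3. Exclude the 25 µm layer. The conventional pinned calculation (K = 0.7) credits it with 82 mN, an apparently comfortable figure that could commit us to a year of unreliable insertions.

4. Apply the margin afterward, because force scatter and layer tolerance are separate from tip movement. On present data, 35 µm barely passes, so select 45 µm. Thinner shuttles need less force, but measure that reduction with short, stiff pieces before relying on it.

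5. Film repeated insertions into fresh ganglia at realistic angles before placing the full order, because the supporting evidence is sparse and does not cover breathing motion.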